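Wheat deletion lines are meant to locate DNA markers. If a line lacks a chromosome's end but keeps your marker, you place the marker further in. Unfortunately, a line can retain a scrap of the tip too small to see, and everything on that scrap gets misplaced.

Yeast workers have their own inheritance, a truncated BUD4 gene in the standard strain W303. Mend it, and a mutation that cured a division defect may, for reasons unknown, only partly cure it. Both answers depend on an accident of the stock's history.

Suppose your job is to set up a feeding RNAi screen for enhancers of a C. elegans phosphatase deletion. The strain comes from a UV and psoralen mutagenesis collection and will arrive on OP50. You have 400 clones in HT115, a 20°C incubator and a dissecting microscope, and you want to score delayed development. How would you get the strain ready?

This worm has a history as well, and mutagenesis will have left more than one mark. PCR for the deletion would miss the others, just as the microscope misses the wheat fragment. Your enhancers might then depend on an unlisted mutation, as the yeast cure depends on BUD4, and you would assign them to the phosphatase.

Worms add a complication that neither case predicts: the food matters. A background mutation in chca-1 is almost invisible on OP50, yet doubles development time on HT115 before any gene is silenced.

So outcross, keep several homozygous lines, and make an independent CRISPR deletion. Time them all to mid-L4 on pure empty-vector HT115, with siblings on OP50, in three replicates of over 50 animals. Use bleached eggs, because one part OP50 in a hundred can hide the delay. Pick a line that matches the CRISPR allele, and only then set your scoring time.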